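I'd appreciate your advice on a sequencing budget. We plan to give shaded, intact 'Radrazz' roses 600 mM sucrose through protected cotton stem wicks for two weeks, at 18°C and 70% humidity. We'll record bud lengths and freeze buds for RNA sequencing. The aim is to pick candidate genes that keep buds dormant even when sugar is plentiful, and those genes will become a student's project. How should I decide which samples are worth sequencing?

Sequence buds from treatments in which you can show that the sugar arrived. Your gene list depends on that premise, and the present setup leaves it in doubt, because 600 mM sucrose crystallizes along even protected wicks in these roses.

The reason is known: evaporation concentrates the solution until crystals form. What remains open is how much delivery suffers, if it does, and whether tighter seals or different humidity would prevent them. Knowing the cause therefore doesn't make extra wrapping a dependable fix. I would bypass the cotton.

1. At the target node, secure a 1.5 mL reservoir next to the leaf. Cut away every leaflet except the pair nearest the stem, and immediately dip the cut end of the rachis, the leaf's central stalk, into the solution.
2. Replenish it so the end stays submerged. After one week, remove another 0.5 cm and put it back.
3. Prepare water and mannitol controls identically. Mannitol at 300 mM is workable, but it doesn't match your dose osmotically, so some expression differences could still be osmotic.
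4. In plants grown alongside those for sequencing, make about 3% of the sucrose ¹³C-sucrose.
5. Harvest stems and buds on days four and eight, and compare their enrichment with that of the water controls. You need both tissues, since label in the stem doesn't demonstrate import into buds.
6. Keep the RNA samples frozen until those measurements are back.

This sacrifices part of a leaf, and it hasn't been shown to outperform a wick at equal concentration, but it does get 600 mM sucrose to the stem. Expect the buds to stay dormant, as sucrose delivered under low light doesn't release them.

If the buds are enriched, sequence them with their controls and describe them as dormant despite importing supplied sugar. Otherwise, hold the sequencing money and resolve delivery first.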